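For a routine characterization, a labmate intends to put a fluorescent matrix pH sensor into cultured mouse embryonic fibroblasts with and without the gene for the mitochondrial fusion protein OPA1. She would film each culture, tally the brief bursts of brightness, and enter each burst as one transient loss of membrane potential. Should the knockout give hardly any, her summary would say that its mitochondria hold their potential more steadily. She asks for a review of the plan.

That summary would mistake missing pH signals for electrical stability. Mouse embryonic fibroblasts without OPA1 lose almost all detectable pH flashes, yet their mitochondria depolarize about as often as normal. Not every lab gets the same result, so she should test her own cultures. She should film the potential dye TMRM together with the sensor, find abrupt, reversible drops in TMRM alone, and then inspect each for a simultaneous pH rise. For both genotypes, she should report depolarizations per cell per minute and the fraction accompanied by a flash.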